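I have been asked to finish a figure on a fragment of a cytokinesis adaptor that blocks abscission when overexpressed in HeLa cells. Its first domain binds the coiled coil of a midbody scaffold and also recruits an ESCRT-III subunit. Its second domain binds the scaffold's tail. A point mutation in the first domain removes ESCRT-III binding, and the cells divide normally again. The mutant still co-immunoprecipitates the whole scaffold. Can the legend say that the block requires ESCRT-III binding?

It cannot say that yet. The tail contact could bring down the scaffold by itself, so our blot might look the same if the mutation had also destroyed the coiled-coil contact.

I will compare the wild-type and mutant fragments against whole scaffold, scaffold without its tail, and scaffold without its coiled coil. I must use the fragment from the abscission assay, since the mutation could behave differently in an isolated domain.

The tailless scaffold matters most, because binding to it depends on the contact made by the mutated domain. If the wild type recovers it and the mutant does not, at similar inputs, the legend will say that ESCRT-III binding and one scaffold contact were lost together, and that either or both may be needed for the block. If each contact survives alone, I can attribute the relief to lost ESCRT-III binding, although these pull-downs establish neither affinity nor direct contact.

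Until those lanes are run, I will write only that the block depends on this residue.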